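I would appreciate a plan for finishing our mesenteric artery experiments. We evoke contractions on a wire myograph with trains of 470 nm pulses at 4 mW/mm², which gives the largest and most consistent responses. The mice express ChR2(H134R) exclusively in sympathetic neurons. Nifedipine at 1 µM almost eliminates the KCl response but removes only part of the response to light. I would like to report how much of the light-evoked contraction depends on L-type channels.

You can read the partial block in the ordinary way. Contraction that survives nifedipine under bright light is suspect when ChR2 sits in the smooth muscle, where it apparently admits calcium directly and also raises intracellular pH. In your mice it is confined to the nerves. The muscle is responding to released transmitter and has no opsin through which calcium could enter, so you have no reason to dim the light until block becomes complete.

Keep your present intensity and pulse pattern. Obtain repeatable baseline responses in each ring, equilibrate with nifedipine, and deliver the same trains again. Run vehicle-treated rings in parallel to correct for rundown. Calculate the sensitive fraction as 1 − T(nifedipine)/T(control), where T is evoked tension, and summarize it by animal.

Your KCl result shows that the blocker is working. A remaining response is expected, because sympathetic transmitters can also act through calcium stores, receptor-operated channels, and calcium sensitization. Report the nifedipine-sensitive and nifedipine-resistant portions together with the train frequency and duration.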